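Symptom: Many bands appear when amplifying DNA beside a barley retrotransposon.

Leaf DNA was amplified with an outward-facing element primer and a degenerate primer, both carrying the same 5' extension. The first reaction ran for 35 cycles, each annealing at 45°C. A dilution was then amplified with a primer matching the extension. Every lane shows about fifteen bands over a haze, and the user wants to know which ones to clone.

All 35 first-round cycles annealed at 45°C, so the degenerate primer could bind throughout. Treat these bands as unverified and use conventional nested PCR.

Suspicion of such bands can be misplaced when stringent linear copying is followed by only one to three permissive cycles. A highly degenerate primer then has little chance of making the two priming events that background needs, and nesting is usually wasted effort. This program imposed no such restriction. Fragments with the degenerate primer at both ends had many opportunities to form and multiply, and they can make perfectly sharp bands.

1. Design two further outward-facing primers without the extension, each closer to the element's end than the last. Leave at least 30 known bases beyond the innermost one so that you can recognize a real junction.
2. Repeat the first reaction alongside controls containing each primer alone. Carry the controls through the later rounds.
3. Dilute the first-round products about 50-fold. Amplify for 20–25 cycles with the first nested primer and the extension primer, annealing as stringently as the pair allows. This favors molecules that contain the element.
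4. Dilute again and repeat with the innermost primer. Include a tube with only the extension primer, since background carrying that sequence at both ends can still amplify.
5. Run the two nested rounds side by side. Choose bands that shorten by the distance between the nested primers, and reject those that also appear in the degenerate-only or extension-only controls.
6. Purify, clone and sequence the chosen bands. Accept a clone only if the expected element sequence continues past the primer before entering new DNA.
7. Design a primer in each new flank and pair it with an element primer on the original barley DNA. A product of the predicted size confirms the junction.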